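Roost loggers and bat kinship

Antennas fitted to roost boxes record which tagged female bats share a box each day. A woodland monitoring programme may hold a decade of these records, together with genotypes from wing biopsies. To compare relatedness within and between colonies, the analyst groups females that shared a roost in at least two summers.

Such links only accumulate, so they can combine gradually merging colonies or matrilines that usually roost apart. Before fixing membership, calculate 2x/(a+b) for each well-recorded summer, where x counts shared days and a and b count each bat's detection days. Look for yearly network modularity above roughly 0.3, and follow the subsets' days together. If separation becomes sustained, near-constant company, retain the original colonies and date the merger. If sharing fluctuates, label modules within one colony. Because no validated boundary exists, test kinship both pooled and split.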